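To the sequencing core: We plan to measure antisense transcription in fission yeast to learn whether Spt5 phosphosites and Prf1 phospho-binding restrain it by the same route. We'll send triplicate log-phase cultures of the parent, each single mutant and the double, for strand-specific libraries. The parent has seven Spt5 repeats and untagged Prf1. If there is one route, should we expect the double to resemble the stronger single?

Confusing sense with antisense reads would be the first concern, but strand-specific libraries address it.

Your expectation, however, assumes that an already modified parent is neutral. A modification can be tolerated alongside either of two defects and still leave cells unable to cope with both, making related functions seem independent.

Your parent lacks eleven of the eighteen native repeats. In reporter silencing, that turns this very pair from epistatic to strongly synergistic. Whether antisense transcription follows suit needs testing, but your double could far exceed both singles even with one route, and you would reject a correct model.

Please regard that double as a triple mutant. Even a parent with a wild-type transcriptome, or phosphosite singles that agree across lengths, would not show that shortening is harmless in combination. Before submitting, use gene synthesis to substitute the site in all eighteen repeats at the endogenous locus. Send the four genotypes at both lengths, making 24 samples in triplicate. We'll estimate the interaction separately at each length. Synergy confined to seven repeats would indicate buffering by length, and your pathway conclusion should come from the eighteen-repeat samples.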